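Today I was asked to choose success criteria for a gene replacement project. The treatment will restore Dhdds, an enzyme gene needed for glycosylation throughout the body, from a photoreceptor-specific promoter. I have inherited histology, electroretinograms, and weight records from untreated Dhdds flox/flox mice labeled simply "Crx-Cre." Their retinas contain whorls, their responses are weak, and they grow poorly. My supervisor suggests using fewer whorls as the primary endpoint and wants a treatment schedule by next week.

I cannot pick an endpoint until I know which defects originate in the cells we will treat. Whorls together with poor growth suggest the 12-kb Crx promoter driver, whose reach includes pigment epithelium and brain. Our treatment would restore nothing in those tissues, so a perfectly good vector could fail the proposed test.

My first task is to identify the transgene. If it is the short one, I will remake the model with the 219-kb BAC-Crx-Cre, confirm with tdTomato that the pigment epithelium is spared, and stain sections to verify photoreceptor deletion. The new baseline will consist of histology and electron microscopy on postnatal day 9, electroretinograms near day 15, and nuclear row counts near day 17.

Should those mice have tidy layers but no outer segments, disc formation and light responses become our endpoints, and treatment must act before the cells disappear. The old recordings cannot settle this, since both drivers can give weak responses. The link between epithelial deletion and whorls remains unproven, so I will let the new baseline decide.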